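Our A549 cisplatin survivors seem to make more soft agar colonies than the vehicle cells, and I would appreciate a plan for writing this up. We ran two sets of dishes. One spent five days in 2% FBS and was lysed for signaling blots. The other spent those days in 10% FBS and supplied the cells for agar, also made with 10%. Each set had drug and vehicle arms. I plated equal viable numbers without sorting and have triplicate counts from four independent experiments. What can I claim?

You can use the ordinary comparison of treated cells with vehicle. The detail I checked was which dishes supplied the agar. When cells spend several days in reduced serum before embedding, the untreated baseline can collapse even though the gel contains full serum. That situation calls for an additional untreated control precultured in full serum.

Your 2% dishes all went to lysates. Every cell in the agar came from 10% FBS, so your existing vehicle arm is the appropriate baseline.

1. Apply the same colony size cutoff to all wells.
2. Calculate efficiency by dividing colonies by viable cells plated, and average each set of triplicates.
3. Subtract vehicle efficiency from cisplatin efficiency within each experiment.
4. Report the mean difference and its confidence interval, treating the four experiments as your replicates.

If that analysis supports an increase, state that the population surviving cisplatin has greater anchorage-independent growth than vehicle-treated A549 cells. Give the serum concentration for each set of dishes in the methods, and proceed with the counts you have.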